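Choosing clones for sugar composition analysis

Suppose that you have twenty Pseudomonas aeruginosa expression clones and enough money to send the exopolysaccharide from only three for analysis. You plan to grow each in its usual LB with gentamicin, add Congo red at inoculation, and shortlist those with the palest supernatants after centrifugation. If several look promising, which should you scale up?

Base the shortlist on cultures grown without gentamicin. The drug precipitates Congo red in LB, an effect noticed in routine work rather than established by controlled testing. Precipitated dye spins down with the cells, so choosing the palest selective cultures risks spending your budget on unremarkable producers. Keep selection for the stock cultures, and omit it from all screening tubes and controls. Plate endpoint samples with and without gentamicin so that plasmid loss is not mistaken for an inactive construct. Scale up the three clones that remove the most dye in the antibiotic-free screen.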